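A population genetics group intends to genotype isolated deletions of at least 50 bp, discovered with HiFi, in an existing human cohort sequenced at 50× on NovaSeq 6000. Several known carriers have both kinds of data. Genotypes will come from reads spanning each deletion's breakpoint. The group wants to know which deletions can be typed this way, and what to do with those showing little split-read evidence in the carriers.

Start with how a supporting read arises. A read must cross the junction, contain sequence that favours the deletion, and be accurate enough to show it. As a rough model,

clean informative reads ≈ C × ES,

where C counts error-free crossing reads and ES, the expected support, is the informative fraction of crossing positions. A small product cannot reveal which factor is small. Assuming it is always ES misjudges about two fifths of unsupported deletions, whose junctions are distinguishable and mostly short of correct reads.

Both factors depend on the true allele, and a wrong consensus base can erase C. For deletions over 4 kb from other variants, therefore, cluster a carrier's HiFi reads by summed insertion and deletion lengths, including indels from 10 bp upward. Assemble the cluster nearest the expected size in SPOA with 2 kb flanks. Demand a single structural variant of at least 50 bp, within 100 bp of that size, and one haplotype with no calls against the consensus. Also demand three or more fully spanning reads below 0.1% error, with no indel exceeding 10 bp.

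ES now follows from sequence alone. Enumerate all N read-length windows across the breakpoint and align each to the reference with and without the deletion. If K score higher with it, ES = K/N. Any gain counts, so a high value does not promise a call.

C must come from real data, since overall depth includes faulty and non-crossing reads. Align the carrier's short reads to the allele with BWA-MEM and count crossings with neither mismatches nor indels. Among high-ES sites, expect about 15–20 on average when supported, and usually under five otherwise.

Comparing a few dozen unsupported deletions with supported ones then gives the decision. ES below 0.3 requires longer reads. With ES of at least 0.5 and healthy C, examine aligner and caller thresholds and pursue junction genotyping. With high ES and low C, recheck the allele and look for noisy, absent or mismapped reads. At those sites, record cohort members lacking junction evidence as uncalled instead of homozygous reference.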